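Read hastily, a tracing experiment can put cortical neurons in the wrong birth order. Small injections into descending pathways miss the earliest-born cells, which are then counted as projecting within the forebrain merely because they are unlabelled. Whatever a tool fails to reach can masquerade as a biological finding.

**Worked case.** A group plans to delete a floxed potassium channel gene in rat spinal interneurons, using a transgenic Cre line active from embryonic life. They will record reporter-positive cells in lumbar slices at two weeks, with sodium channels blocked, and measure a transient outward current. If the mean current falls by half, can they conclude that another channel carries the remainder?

The remainder is being identified by exclusion, as the unlabelled neurons were. It could instead come from cells that the deletion missed. Total loss in half the cells gives the same mean as half loss in all, so the group might underrate their channel and pursue an imaginary second one.

For this rat line that is a possibility to test, and a mouse example shows why. In hippocampal neurogliaform cells with floxed Grin1, Htr3A-Cre removes all synaptic NMDA current from only about a quarter of labelled cells. Half keep NMDA/AMPA ratios above 1, with no improvement by the third week, although Nkx2.1-Cre gives nearly complete loss with the same allele.

The group should calibrate their own driver by plotting each cell's current against the range in matched controls. Escape should appear as normal cells alongside depleted ones, and staining filled cells for the channel should help confirm it. They should then classify every cell, using escapers as within-slice controls for other outcomes.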